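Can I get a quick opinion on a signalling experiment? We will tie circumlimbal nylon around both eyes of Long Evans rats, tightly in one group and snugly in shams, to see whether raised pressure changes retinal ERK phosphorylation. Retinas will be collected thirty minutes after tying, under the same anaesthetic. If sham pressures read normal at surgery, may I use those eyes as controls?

The usual approach accepts a sham on its pressure at surgery, which fails when rats wear a snug suture for weeks: about half of those eyes develop sustained hypertension by three to five weeks. Your retinas come out at thirty minutes. Neither gradual tightening nor scarring has time to act, so the surgical reading describes the period you are studying.

Tie the shams as planned, take that reading, and collect both groups at the same interval. Use those eyes as controls when comparing the ratio of phosphorylated to total ERK.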